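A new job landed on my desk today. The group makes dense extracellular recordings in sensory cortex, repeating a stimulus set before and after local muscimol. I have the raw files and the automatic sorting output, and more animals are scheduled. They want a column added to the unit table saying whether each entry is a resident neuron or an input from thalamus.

My instinct is to write "resident" beside everything that dropped steeply. That won't work, because thalamic axons may themselves fall to about a fifth of baseline. Local cells fall to almost nothing, so the useful contrast is between a little firing and virtually none.

I therefore need stretches of probe where the drug clearly took hold. Within those, I'll exclude changed waveforms, calculate after/before rates, and compare each unit with its neighbors that session. I have no validated cutoff to lean on.

An underdosed neuron could also linger, so I need shape evidence. Starting from the uncurated clusters, to keep the faint ones, I'll average up to 50,000 raw spikes each, align channel timing, and saturate the plot around 5 µV. Does a second peak follow the fast spike, outlast 1 ms and spread beyond ten Neuropixels 1.0 channels or the equivalent distance?

That plus lingering activity earns "putative thalamic". Disagreement earns "unclassified".

Since other groups' experience is mixed, I'll request thalamic tetrodotoxin after muscimol in the upcoming animals. Real thalamic axons should then stop.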